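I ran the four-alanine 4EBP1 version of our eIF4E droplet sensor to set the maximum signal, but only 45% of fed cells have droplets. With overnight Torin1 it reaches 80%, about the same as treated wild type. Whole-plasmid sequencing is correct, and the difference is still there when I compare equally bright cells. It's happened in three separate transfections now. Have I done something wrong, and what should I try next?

Probably not. The four-alanine reporter can still respond to Torin1, probably through other mTORC1-regulated sites. This may not hold in every system, so check the cause in yours. Droplets also depend on competition from eIF4G and endogenous 4EBPs, and on cell state.

1. For an always-on control, change all remaining 4EBP1 serines and threonines to alanine, since the extra sites are unmapped. Replacing the RAIP docking motif (residues 13 to 16) with alanines is a less established alternative. Accept either only if it scores equally high with and without Torin1.
2. Run all constructs with vehicle or 250 nM Torin1 for 0, 1, 2, 4 and 16 hours. A mutant rise well after wild type suggests adaptation. A parallel rise suggests remaining phosphorylation or altered competition, so check for a Phos-tag shift, and pull down reporter eIF4E to look for eIF4G loss.
3. Add the binding-defective Y54A/L59A mutations. Droplets that persist are probably nonspecific.

Meanwhile, use Torin1-treated wild type at its earliest plateau as your maximum.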